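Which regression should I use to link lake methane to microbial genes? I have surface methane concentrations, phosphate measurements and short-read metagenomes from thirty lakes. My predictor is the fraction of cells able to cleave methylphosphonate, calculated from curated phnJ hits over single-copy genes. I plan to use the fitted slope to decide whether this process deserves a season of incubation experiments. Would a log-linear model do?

It may, but validate the predictor first. Short-read phnJ counts can be around ten times those of an obligate partner, probably through matches to other proteins. This background matters most in lakes with few carriers, so it can compress the contrast between lakes and distort or even reverse your slope.

Add phnI and phnM, checking their co-occurrence and copy numbers in reference genomes. For each gene, compute hits ÷ length ÷ mean copies per carrier, and divide by the mean length-normalized count of your single-copy genes. Within a lake, the three should match to about the counting error and single-copy scatter.

Next, compare their best-hit taxonomy and recompute from lineages that all three support. Search surplus reads against a general protein database, bearing in mind that poor reference coverage could instead be lowering one gene.

Then fit your model once per gene. Let the slope guide your field season only if all three fits agree. Otherwise, show them all and treat the relationship as unresolved. Even agreement concerns only potential, which your incubations would test.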